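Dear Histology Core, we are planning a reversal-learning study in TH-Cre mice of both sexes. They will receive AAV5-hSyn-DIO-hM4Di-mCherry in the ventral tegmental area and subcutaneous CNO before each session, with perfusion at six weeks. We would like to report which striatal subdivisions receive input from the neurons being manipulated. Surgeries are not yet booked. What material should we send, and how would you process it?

Thank you for asking early. Your question concerns where axons run, while your construct ties its label to a membrane protein. Whenever a label is tethered like this, what appears under the microscope is the distribution of its carrier. Parts of the cell that receive little carrier may look like empty tissue.

For you, those could be axons in the dorsal striatum. Subcutaneous CNO can suppress their output from the cell body, yet our images would invite you to describe a predominantly accumbens manipulation.

In this mouse line and injection site, hM4Di-mCherry can give a more restricted pattern than mCherry by itself, probably through a difference in trafficking. Neither antibody amplification nor a well-labeled midbrain rules that out.

Please send two sets of brains: your receptor animals and animals expressing unfused mCherry. Keep AAV5, hSyn, Cre dependence, titer, volume, coordinates and the six-week interval the same. Include the midbrain, so that we can compare the transduced populations and inspect the substantia nigra, which supplies the dorsal striatum. We will stain matched striatal levels in one batch and image them at fixed settings.

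If both maps favor the accumbens alike, you will have support for preferential targeting. If the unfused reporter covers more ground, report the fusion stain as receptor location and the broader field as potentially affected by CNO.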